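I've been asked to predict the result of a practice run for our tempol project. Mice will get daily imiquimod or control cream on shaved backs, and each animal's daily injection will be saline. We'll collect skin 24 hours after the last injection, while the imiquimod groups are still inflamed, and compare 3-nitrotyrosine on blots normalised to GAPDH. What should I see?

Irritation from shaving is the obvious worry, but both groups will be shaved.

The day between injection and sampling catches my eye, since a temporary change can come and go in such a gap. Immunologists can overlook a short interferon response in monkey cells by trapping the protein only after most has been secreted. With tempol, skin 3-nitrotyrosine dips within 30 minutes and is back at diseased levels next day, so showing drug action takes a 30-minute collection.

But a rebound needs some suppression to wear off, and these syringes hold only saline. I'm comparing ongoing inflammation with healthy skin, and I expect the imiquimod lanes to be darker. I'll keep the scheduled collection, snap-freeze the skin, and homogenise it in 2% SDS with protease inhibitors. Then I'll load about 50 µg and quantify each whole lane, since many proteins will be nitrated.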